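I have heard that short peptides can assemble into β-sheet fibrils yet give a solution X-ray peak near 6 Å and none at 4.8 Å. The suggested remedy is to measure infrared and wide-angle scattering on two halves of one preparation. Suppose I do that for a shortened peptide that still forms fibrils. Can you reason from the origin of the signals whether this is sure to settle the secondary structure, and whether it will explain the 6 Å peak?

A clear infrared band will establish β-sheets, but the procedure is not sure to explain the scattering.

Begin with the X-rays. A repeat of spacing d can scatter at q = 2π/d, so strands 4.8 Å apart correspond to about 1.31 Å⁻¹. The intensity, however, depends on how waves from the whole lattice add together, and it must exceed the noise to be seen. Sheets can therefore exist without a detectable peak. This happens in capped semenogelin I fragments of about 7–9 residues, near 2 mM and pH 8 on a laboratory instrument. In other families it is something to check.

If we assume oblique packing, the strand reflection could vanish, and 6 Å could be the distance between stacked sheets. That step is a hypothesis. A dilute, partly disordered sample might instead have a strand peak too weak to see, with 6 Å arising from another spacing or a coexisting crystalline form.

Infrared avoids that ambiguity because the amide I band reflects coupling among backbone carbonyl vibrations and needs no lattice reflection. It speaks for the scattering sample only if the material is the same, which leads to the procedure.

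1. Exchange trifluoroacetate for chloride to clear the amide I region.

2. Make one D₂O preparation and split it, thereby matching concentration, acidity, counterion and age.

3. Collect both measurements that day, with aggregates in the beam, and confirm fibrils by cryo-electron microscopy or small-angle scattering.

4. Take a strong, narrow band near 1620 cm⁻¹ as β-sheet, even with signals at 1640–1660 cm⁻¹. Allow for less extended sheets at 1630–1635 cm⁻¹.

5. Calculate the spacings. Should 4.8 Å return, suspect that preparation or weak signal explains its earlier absence.

None of these steps identifies the 6 Å repeat, and neither would bundling or thicker fibrils. With the band and fibrils present and the strand peak still missing, report β-sheet fibrils with no detectable 4.8 Å reflection, and keep sheet stacking tentative.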